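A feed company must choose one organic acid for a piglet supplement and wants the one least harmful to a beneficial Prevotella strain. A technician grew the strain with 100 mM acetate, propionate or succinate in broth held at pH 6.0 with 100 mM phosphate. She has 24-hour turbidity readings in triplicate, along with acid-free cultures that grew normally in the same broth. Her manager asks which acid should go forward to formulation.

**1. Can these readings settle the choice?**

They cannot yet. A buffer that is harmless alone can greatly strengthen an acid's inhibition, or even turn mild stimulation into suppression. Acid-free cultures cannot reveal this, so the company could discard its best candidate.

**2. What should the technician run first?**

She should test every acid, and an acid-free control, at 0, 10, 50 and 100 mM phosphate, using three independent cultures and uninoculated blanks. Each complete medium is set to pH 6.0, with pH measured before inoculation and after growth. She then divides each blank-corrected turbidity by that of the acid-free control at the same phosphate level. Ratios that shift with phosphate suggest an interaction, which she tests by fitting turbidity against acid, buffer and acid × buffer.

**3. Which ranking should the manager receive?**

He needs the ranking from the weakest buffer that holds pH within about 0.3 units, provided neighboring levels agree. Otherwise, he needs each level's results with final pH, since drift could also explain the disagreement. Evidence for this interaction is narrow, so no phosphate level should be presumed safe for this strain.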